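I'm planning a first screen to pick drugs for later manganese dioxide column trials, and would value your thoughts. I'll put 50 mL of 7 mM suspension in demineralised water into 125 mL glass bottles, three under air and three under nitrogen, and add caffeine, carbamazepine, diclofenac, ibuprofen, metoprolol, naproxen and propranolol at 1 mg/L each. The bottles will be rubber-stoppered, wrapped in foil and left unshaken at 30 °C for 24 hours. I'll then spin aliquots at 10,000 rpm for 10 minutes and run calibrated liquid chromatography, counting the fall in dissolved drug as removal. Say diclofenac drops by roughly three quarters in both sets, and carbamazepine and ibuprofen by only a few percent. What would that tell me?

It would tell you that diclofenac is a good candidate for the columns, that its removal doesn't need oxygen, and that carbamazepine and ibuprofen are poor candidates under these conditions.

That fits the chemistry. Diclofenac has an oxidisable secondary aromatic amine, while the other two offer manganese dioxide no easy target. The solid is itself the oxidant, and 7 mM is roughly two hundred times the combined drug concentration, so the air and nitrogen bottles can reasonably agree.

Could the diclofenac have gone somewhere else, given that you have no oxide-free bottle? The foil excludes light, it isn't volatile, and a day in demineralised water allows little biodegradation. Glass and stoppers are unlikely to take three quarters of it while leaving ibuprofen, another hydrophobic acid, almost untouched. Some could be adsorbed on the oxide, but that still counts as removal for choosing candidates.

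I'd take diclofenac forward, perhaps with carbamazepine as a poorly removed reference, and let the columns establish rate and capacity.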